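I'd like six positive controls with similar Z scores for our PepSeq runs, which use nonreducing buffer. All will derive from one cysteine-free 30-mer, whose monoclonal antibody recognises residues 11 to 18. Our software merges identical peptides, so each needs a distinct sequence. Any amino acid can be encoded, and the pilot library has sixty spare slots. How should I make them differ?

You need edits that serve only as labels. When the readout is how much of a molecule gets captured, though, even edits away from its binding site can register. If you changed flanking residues arbitrarily, your supposedly matched controls could disagree, and a low one might make a good run look faulty.

One choice is predictably poor. A lone cysteine tends to reduce PepSeq enrichment even far from the epitope, despite the hope that dimers would capture better. Disulfides may be responsible, but that is untested. Other substitutions can shift Z considerably in either direction, and amino acid identity won't tell you which.

So fill the sixty slots with the parent and single flanking substitutions, omitting cysteine. Run them in triplicate with buffer-only controls, choose six that score strongly and close together, and give each its own measured acceptance range.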